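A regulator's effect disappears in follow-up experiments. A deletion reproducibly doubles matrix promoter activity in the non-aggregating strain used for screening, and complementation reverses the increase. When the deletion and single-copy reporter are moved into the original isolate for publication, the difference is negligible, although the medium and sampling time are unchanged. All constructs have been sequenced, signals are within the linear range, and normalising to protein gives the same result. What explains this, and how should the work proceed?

The likeliest explanation is that the regulator's effect depends on the genetic background, most probably on the defect that stops the screening strain aggregating. Having that defect in both mutant and control cancels its influence only if it does not interact with the regulator deletion, which neither replication nor complementation of the regulator tests. Matrix production and cell contact can feed back on matrix promoters through envelope stress, surface sensing or c-di-GMP, though the route here is unknown. The screening result is sound, but so far it applies only to that strain.

A second possibility is that aggregation hides a real response. Cells inside clumps experience different oxygen and nutrient levels, so the same sampling time may represent a different physiological state, or only a minority may respond. Protein normalisation corrects neither. The third is an unrelated mutation acquired by the screening strain, which sequencing the constructs would miss.

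Start with the absolute activities already collected. If the isolate sits at the screening mutant's high level, the repression may already be relieved there. If both isolate strains are low, an activating signal may be missing or a second repressor may be compensating.

The decisive experiment is to introduce the non-aggregating mutation into the isolate, with and without the regulator, and repair it in the screening pair. Assay all eight strains together, using at least three independent cultures and four or five times starting before clumps appear, and test the interaction between the two mutations on log-transformed values. If the doubling follows the mutation, the dependence is established. If it stays with the screening lineage, or the original defect is unknown, sequence both parental genomes. An effect in the isolate only before clumping, or in free cells assayed separately, points to masking, and sampling should move to that stage or fraction. Blocking aggregation by a second, unrelated route helps distinguish clumping from the loss of one particular gene.

For publication, confirm the native transcript by RT-qPCR, measure matrix or biofilm directly, and present both backgrounds with confidence intervals. Take the effect size from the isolate, grown at the temperature and aeration used for the biofilm phenotype. If the isolate shows nothing throughout, report no substantial effect on this promoter in the wild type, describe the doubling as conditional on the screening background, and rescreen any other hits in the isolate before pursuing them.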